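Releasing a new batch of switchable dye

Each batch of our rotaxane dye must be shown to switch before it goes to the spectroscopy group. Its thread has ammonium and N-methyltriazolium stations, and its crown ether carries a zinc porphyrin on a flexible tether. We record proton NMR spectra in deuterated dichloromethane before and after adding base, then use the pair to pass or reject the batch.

1. Expect the triazolium N–CH₃ to move about 0.6 ppm downfield with base. Requiring the upfield change of porphyrin-free shuttles would reject good material. The protonated dication probably folds so that the porphyrin shields the vacant triazolium. Shuttling loosens that fold, and the methyl loses more shielding than the crown supplies.

2. Judge switching from three other signals, because they report ring position more reliably. Subtracting the initial shift from the final one should give about +1.5 ppm for the triazolium C–H, +0.7 ppm for its adjacent CH₂, and −1.2 ppm for the CH₂ groups flanking the ammonium.

3. Pass the switching check when these agree. Do not add more base to chase an upfield methyl, since the ring has already moved.

4. Set no tight tolerance on the methyl change. Its direction is better established than its size, and the folding explanation rests mainly on calculations.

5. If the assignment is challenged, switch a porphyrin-free analogue under identical conditions. An upfield methyl there points to the pendant as the cause.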